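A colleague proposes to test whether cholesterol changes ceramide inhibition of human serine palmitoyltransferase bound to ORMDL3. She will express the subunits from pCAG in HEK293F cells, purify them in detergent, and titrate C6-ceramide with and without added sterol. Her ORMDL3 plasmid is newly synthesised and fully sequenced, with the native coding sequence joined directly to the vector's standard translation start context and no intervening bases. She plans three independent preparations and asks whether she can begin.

The plan is sound. The construct issue worth considering in this system arises when bases from earlier cloning remain just before the ORMDL3 start codon. One 14-nucleotide remnant makes most of the protein run faster, apparently through loss of part of its N-terminus. The complex still assembles, but after purification it ignores ceramide. Such material would be useless for asking whether a sterol changes inhibition.

Her plasmid has no inherited bases at that junction, and its native coding sequence retains asparagine 2, which normal inhibition needs. It is already what recloning would produce. Whether the remnant acts through an internal start or through proteolysis makes no difference, as she has no remnant. There is no reason to rebuild the plasmid or to prepare a truncation control.

She can carry out the work in the usual way.

1. Purify the complex and check its purity and subunit composition on the routine gel.
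2. Split each preparation between the sterol and control conditions, so that batch differences do not masquerade as a cholesterol effect.
3. Hold detergent and solvent concentrations constant, since both can affect activity and lipid delivery.
4. Measure initial rates across the ceramide series, including vehicle and background controls. Without sterol, saturating C6-ceramide should remove a little over half the activity, so a plateau well above zero is normal.
5. Calculate inhibition as one minus the ratio of the treated rate to its matching vehicle rate, after subtracting background.
6. Fit the maximal inhibition and half-maximal concentration for each condition, and compare them within preparations. Report the uninhibited rates as well, in case cholesterol changes basal activity.

I recommend that she start with the plasmid she has.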